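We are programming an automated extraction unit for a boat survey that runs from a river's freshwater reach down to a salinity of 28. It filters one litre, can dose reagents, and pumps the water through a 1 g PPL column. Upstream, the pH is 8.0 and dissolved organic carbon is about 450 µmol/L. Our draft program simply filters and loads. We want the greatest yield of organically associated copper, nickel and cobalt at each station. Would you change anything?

Yes, add a dosing step between the filter and the column. Mix in enough trace-metal-grade HCl to reach pH 2, and verify it by measurement, since alkalinity will vary along your route.

Upstream, your draft would pump most ligands overboard with their metals, because PPL holds charged molecules poorly. Once protonated, about four times as much organic material sticks, and dissociation cancels only part of that gain. Plan on roughly twofold more copper and nickel and fourfold more cobalt. Chromium, should you add it, improves by tens of times.

From a salinity of about 17 seaward, undosed water gives as much copper and nickel or more, while cobalt generally still favours acid. That boundary is only loosely known, so program paired dosed and undosed columns through the estuary, with replicates and full system blanks. Compare the blank-corrected yields element by element.

For dosed runs, condition with methanol and 0.01 M HCl, pump slowly, rinse with two column volumes of that acid, dry under nitrogen and elute with at least 5 mL methanol. Report the two series separately, as acid can alter native complexes.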